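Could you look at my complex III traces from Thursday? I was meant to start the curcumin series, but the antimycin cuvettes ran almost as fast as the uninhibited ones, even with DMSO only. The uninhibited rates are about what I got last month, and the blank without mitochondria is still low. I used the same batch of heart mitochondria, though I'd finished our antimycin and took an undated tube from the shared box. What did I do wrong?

Probably nothing beyond trusting that tube. I can't see the traces here, but normal uninhibited rates and a low blank point to degraded, dilute or mislabelled antimycin.

- Make fresh antimycin A at 10 mM in ethanol, dilute it to give about 10 µM in the cuvette, and store dated aliquots at -20 °C.
- Compare no inhibitor, the shared tube and fresh stock on one mitochondrial aliquot, preincubating for two minutes. If only the fresh stock restores your usual inhibition, you have your answer.
- If neither works, or you have no powder, try 1 to 2 µM myxothiazol. If that fails too, remake the decylubiquinol and buffer.

Discard Thursday's net rates. When you start curcumin, include a blank without mitochondria at each dose, since it can reduce cytochrome c directly.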